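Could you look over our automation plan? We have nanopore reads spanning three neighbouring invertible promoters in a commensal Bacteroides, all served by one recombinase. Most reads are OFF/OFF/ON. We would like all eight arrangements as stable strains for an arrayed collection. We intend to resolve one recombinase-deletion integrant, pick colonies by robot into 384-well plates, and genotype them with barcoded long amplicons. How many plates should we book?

Every well would descend from one integrant, probably already OFF/OFF/ON. Deletion preserves that arrangement, so extra plates mostly buy duplicates.

Postpone the robot. Put the recombinase back into a single deletant on a replicating plasmid, which can relieve the orientation bias. That effect is not established across species, so sequence the pool and continue once every switch is well mixed. Withdraw selection and array only clones that have lost the plasmid, since these are locked again. For 95% odds, pick ln(0.05)/ln(1 − p) clones, where p is the rarest arrangement's read fraction.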